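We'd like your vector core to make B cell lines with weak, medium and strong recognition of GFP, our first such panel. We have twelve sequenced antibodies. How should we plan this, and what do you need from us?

We'd measure the twelve antibodies first, then test them as receptors in small B cell pools and keep three. Express them at small scale and run SPR or BLI with captured antibody and monomeric GFP in solution, ideally at 37°C. Record on-rates and off-rates as well as KD, because brief exposure to dilute antigen can rank receptors by on-rate and reverse the expected order. Soluble affinity can also misrank the membrane forms, particularly when KDs are only severalfold apart, so binding on cells decides which we keep.

Aim for a shared epitope and steps of at least tenfold, such as 1 nM, 30 nM and 1 µM, with similar on-rates. If your twelve don't span that range, point mutants of one strong binder give a cleaner panel.

Our default would be lentiviral expression as membrane IgM in Ramos cells with the endogenous heavy and light chains knocked out to prevent mispairing. A20 is better for presentation to mouse H-2d restricted T cells. We'd avoid GFP and its derivatives as markers, sort pools for matched surface receptor, and include an irrelevant receptor control. We'd assign weak, medium and strong from a monomeric GFP titration and dissociation with excess nonfluorescent competitor. Validation would cover a binding time course and calcium flux with multimerized GFP. Allow roughly three to four months.

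Please send the paired variable sequences, species and isotypes, any binding data or purified antibody, your GFP variant, preferred host cells and biosafety approval. Also tell us your readout, antigen concentration, valency and exposure time, since we should rank the lines under those conditions.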